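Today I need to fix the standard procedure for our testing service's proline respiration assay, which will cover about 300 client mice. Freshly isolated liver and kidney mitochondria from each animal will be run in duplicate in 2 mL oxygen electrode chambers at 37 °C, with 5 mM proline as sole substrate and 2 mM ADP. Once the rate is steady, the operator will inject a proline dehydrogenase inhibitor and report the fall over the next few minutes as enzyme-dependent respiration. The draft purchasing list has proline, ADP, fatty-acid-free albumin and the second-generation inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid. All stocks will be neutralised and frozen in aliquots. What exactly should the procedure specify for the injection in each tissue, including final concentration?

The electrode records total oxygen consumption, and the reported fall equals proline dehydrogenase-dependent respiration only if the injected compound reaches the enzyme and blocks it almost completely within minutes. Any shortfall would be reported to 300 animals' owners as enzyme-independent respiration, and duplicates would agree on the error.

The weak point is the listed inhibitor. The enzyme sits on the matrix side of the inner membrane, and a competitive inhibitor must get there and compete with 5 mM proline already being oxidised. Being second-generation does not establish that the 5-oxo compound does this. Potency against exposed enzyme, or after long incubation with cells, says little about rapid entry of a polar anion into intact mitochondria. It is also a lactone, so neutralising and storing it risks ring opening to 2-hydroxyglutarate. I would not build a fixed procedure on it.

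The simpler proline analogue S-tetrahydro-2-furoic acid has no lactone to hydrolyse and is the more conservative acute inhibitor. Its inhibition constant is around a millimolar or below, while the enzyme's Michaelis constant for proline is several millimolar or more, so 10 mM should suppress most of the flux. N-propargylglycine inactivates progressively, which suits a short reading against competing substrate poorly.

Liver and kidney will differ in rate and in onward oxidation of proline-derived glutamate. That flux still depends on the first enzyme, and the inhibitor is in vast excess over protein, so separate doses are unwarranted. Endogenous respiration largely cancels in the subtraction, 2 mM ADP is saturating, and a neutral injection of 1% of chamber volume should disturb little.

Replace the 5-oxo compound with S-(−)-tetrahydro-2-furoic acid. For both tissues, inject 20 µL of neutralised 1 M stock into the 2 mL chamber, giving 10 mM final, and report the fall to the new steady rate. I am fairly confident this will inhibit promptly and substantially. Poor inhibition by the listed compound is a risk that I cannot call proven.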